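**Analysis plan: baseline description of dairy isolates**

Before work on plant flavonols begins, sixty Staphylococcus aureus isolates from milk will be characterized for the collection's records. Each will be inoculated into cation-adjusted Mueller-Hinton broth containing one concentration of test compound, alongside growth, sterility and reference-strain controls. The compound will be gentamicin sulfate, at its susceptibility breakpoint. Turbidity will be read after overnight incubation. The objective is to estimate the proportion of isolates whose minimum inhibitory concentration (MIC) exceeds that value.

Growth in the test well will be interpreted as an MIC above the concentration tested. This inference requires that an isolate growing at one dose would also grow at lower doses.

That requirement fails for certain flavonols. In S. aureus broth cultures, kaempferol, quercetin and galangin inhibit over a narrow interval, and turbidity returns at two to four times the MIC. Results differ between laboratories, which is why those compounds need checking across a full dilution series on the strain concerned.

The present wells, however, contain only gentamicin. It is freely soluble at this concentration, contributes no turbidity, and has a well-established dose response in S. aureus in which inhibition holds as the concentration rises above the MIC. Lower doses would reveal no hidden activity.

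The single-concentration design will therefore be used as proposed. In runs with acceptable routine controls, clear wells will be scored as MIC at or below the breakpoint and turbid wells as MIC above it. We will report the proportion in the latter group with a 95% binomial confidence interval.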